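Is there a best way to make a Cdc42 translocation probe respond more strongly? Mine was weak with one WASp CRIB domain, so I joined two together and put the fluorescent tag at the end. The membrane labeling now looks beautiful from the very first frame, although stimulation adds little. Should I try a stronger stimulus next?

Rebuild the probe first. Directly joined WASp CRIBs can reach the membrane without stimulation, even under a weak promoter, so that attractive labeling may be a spoiled baseline. Put the tag between the domains, or attach a single domain to dimericTomato. Both reduce the problem without abolishing it. On Cdc42 activation, expect the cytosol to lose about a fifth or nearly a third of its signal, respectively, versus about a seventh with your original. Support for the tandem effect is only qualitative, so compare every version with free tag in unstimulated cells and discard those with pronounced rims.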